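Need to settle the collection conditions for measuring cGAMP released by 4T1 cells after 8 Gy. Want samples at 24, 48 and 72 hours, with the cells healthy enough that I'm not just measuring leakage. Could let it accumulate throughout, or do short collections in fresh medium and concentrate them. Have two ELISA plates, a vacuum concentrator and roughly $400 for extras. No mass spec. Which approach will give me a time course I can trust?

I'd use short collections in fresh medium. Accumulated cGAMP reflects degradation as well as release, because both ordinary serum and 4T1 cells supply ENPP1, and by 72 hours it also includes everything spilled by dying cells.

Seed separate six-well plates for each time point, with matched unirradiated controls seeded more sparsely so nothing becomes confluent. For the four hours ending at 24, 48 and 72 hours, wash twice gently and add 0.8 to 1 mL of warm, serum-free, phenol red-free medium. Spend the money on an LDH assay and an ENPP1 inhibitor such as STF-1623, used at about 1 µM in every collection, since removing serum leaves the cell surface enzyme.

Collect on ice, spin at 500 g for five minutes, and keep a little for same-day LDH against a fully lysed control. Heat the rest at 95°C for ten minutes, clarify and freeze at -80°C. Count viable cells, save the pellets for intracellular cGAMP, and report release per million cells per hour. Irradiated cells enlarge, so record total protein too.

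Use part of the first plate for a pilot with control and 72-hour samples, neat and concentrated about fivefold. The vacuum concentrator also concentrates salts, so spike some samples before drying and make standards in identically treated medium. Aim for 80 to 120% recovery, and skip concentration if neat samples read well. If the signal is too low, try more cells per mL or eight-hour windows throughout. Three independent experiments with six conditions in duplicate then need 36 wells, leaving room on the second plate for standards and lysates assayed singly.

If the cells suffer without serum, use 10% charcoal-stripped FBS in all collections, still with the inhibitor. It can lack ordinary serum's cGAMP-degrading activity, but check that a spike survives in your lot without cells, and include a medium-only LDH blank.

Expect some death by 72 hours. Compare the fraction of total cGAMP in the medium with the fraction of LDH released. If cGAMP clearly exceeds LDH, that supports export from intact cells. If they rise together, base your conclusion on the earlier times.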